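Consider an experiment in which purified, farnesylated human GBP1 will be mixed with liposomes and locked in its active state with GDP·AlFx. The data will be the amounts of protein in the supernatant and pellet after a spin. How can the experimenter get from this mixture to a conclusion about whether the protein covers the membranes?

Begin by making the liposomes from brain polar lipid, because the extract determines which product you get. Activated GBP1 coats this lipid, but with Folch fraction I it mainly assembles away from the membrane.

Both products sediment. Ignoring background, we therefore have

pelleted protein = membrane-bound protein + free polymer.

One measurement cannot fix two unknowns. Leaving out the liposomes sets the first term to zero and reveals what polymer alone looks like. Subtracting that pellet won't recover the bound amount, though, because coats and polymers draw on the same protein supply.

The missing information is location, which negative-stain electron microscopy provides. It also tests the lipid preference in your hands, as findings differ from lab to lab. Dilute the activated reactions tenfold and image brain polar lipid, any alternative lipid and the liposome-free sample. Assign roughly 30 nm fringes along vesicles to the first term, and roughly 60 nm discs or their stacks to the second.

Keep the alternative lipid if it bears coats. If only brain polar lipid does, do the experiment with that.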